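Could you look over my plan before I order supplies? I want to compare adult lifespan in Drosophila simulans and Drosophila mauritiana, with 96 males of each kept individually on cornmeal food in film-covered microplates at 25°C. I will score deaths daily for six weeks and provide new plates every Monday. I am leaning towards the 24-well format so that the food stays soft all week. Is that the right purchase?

Buy 96-well plates, and enough to move the flies every Monday, Wednesday and Friday. Under film, the main danger appears to be water condensing from the food into droplets that trap flies. Bigger wells do not solve this and may harm old flies. Tolerance varies among strains, so weekly changes could create a false species difference.

Dispense about 170 µL per well, and let it cool and surface-dry before sealing. This advice rests on limited melanogaster evidence, so note wet or stuck corpses, and lengthen the interval only after a full six-week pilot in both species.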